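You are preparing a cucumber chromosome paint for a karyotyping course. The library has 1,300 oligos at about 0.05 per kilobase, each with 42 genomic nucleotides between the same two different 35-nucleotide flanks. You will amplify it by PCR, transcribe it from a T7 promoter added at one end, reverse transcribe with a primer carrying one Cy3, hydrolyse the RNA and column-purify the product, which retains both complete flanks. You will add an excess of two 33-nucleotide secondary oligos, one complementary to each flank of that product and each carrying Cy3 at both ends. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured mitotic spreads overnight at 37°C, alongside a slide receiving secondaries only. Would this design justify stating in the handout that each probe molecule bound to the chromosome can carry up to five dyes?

One dye from the primer and two from each of two secondaries make five, provided that both flanks are present, available and occupied on the chromosome. Transcription does not copy the upstream promoter, but that was added to the end, and the purified product retains both complete flanks. The primer's Cy3 is covalently attached to the DNA strand I keep. Hydrolysis destroys the complementary RNA, which would otherwise compete for the same sites as the secondaries.

What can each secondary pair with once I denature everything together? If the two flanks were reverse complements, the probe could fold shut and the secondaries could bind each other. These are two different priming sequences, with nothing to suggest such a relationship. Each secondary is complementary to the actual product, so the orientation is right, and each has its own site. Any leftover PCR template should be scarce after amplification by transcription, and the excess of secondaries covers that competition.

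A secondary that binds in solution simply travels to the chromosome with its probe, leaving the 42 genomic nucleotides free. Its 33-base-pair duplex will generally be somewhat less stable than the genomic one, but at ordinary base composition it should hold at 37°C in standard formamide buffer and through normal washes. Some sites will be empty and some oligos incompletely labelled, which the words "up to" allow for.

Brightness is less certain than the count. The primer's dye may sit close enough to a secondary's dye for some quenching, and 1,300 oligos at this density are spread over about 26 megabases, making a fairly sparse paint. Neither fact alters how many dyes a molecule can carry. The slide with secondaries alone will show whether they stick to the spreads independently. It will not measure occupancy, but the handout makes no claim about average occupancy or a fivefold gain in signal.

As a statement of the design's capacity, the sentence is sound, and I have little doubt about it. I would print it and keep the protocol unchanged.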